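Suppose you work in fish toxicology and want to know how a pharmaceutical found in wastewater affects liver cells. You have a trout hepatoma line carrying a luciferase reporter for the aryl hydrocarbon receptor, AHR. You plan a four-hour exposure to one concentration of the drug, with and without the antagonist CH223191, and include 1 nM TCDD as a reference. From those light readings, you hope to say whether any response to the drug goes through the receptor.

Before you let a surviving signal rule out AHR, test that response in cells lacking the functional receptor. Here is why. In four-hour mammalian hepatoma reporter assays, CH223191 inhibits 1 nM TCDD but can leave 100 nM SU5416 almost untouched, although SU5416 needs AHR to activate the reporter. The antagonist may be ligand-selective, or that dose may be saturating. The cause is unresolved, and results vary among laboratories.

In trout, treat this as something to check for. Measure blockade at your working dose, with antagonist-alone and viability controls. If TCDD escapes, troubleshoot first. If only your drug escapes, try lower doses that still give a signal. If blockade remains weak, compare drug and vehicle in AHR-deficient cells with and without the receptor restored, remembering that fish carry several AHR genes.

Is this sure to work? No. It is a workable approach under either explanation, but it has not been shown to beat others, and your line needs its own validation. Use the antagonist if it blocks without toxicity. Otherwise, assign dependence when the response appears only with functional AHR.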